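A microscopist would naturally assume that a falling correlation between two labels means that the proteins have moved apart. In super-resolution images, though, a scarce protein breaks into weak, scattered dots. That noise probably lowers the correlation, so losing protein can resemble losing colocalisation.

Now take a memory test, where answering "new" to a lookalike picture counts as detecting a change. People who fail to recall the original give that answer too, so poorly remembered categories can score well. In both fields, something besides the advertised property moves the number.

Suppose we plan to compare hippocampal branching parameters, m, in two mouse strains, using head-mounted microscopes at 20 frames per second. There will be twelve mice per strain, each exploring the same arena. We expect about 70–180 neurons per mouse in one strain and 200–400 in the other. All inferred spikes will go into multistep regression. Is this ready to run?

Look for what else separates the groups: one gives us a much thinner sample. If the score depends on that, a perfectly repeatable difference can still be false. Neuron yield takes the place of protein abundance or forgetting, and the low-yield strain may seem further from criticality.

The analogies can't supply that direction. It comes from the estimator, which underestimates m when spikes from a fixed subset of cells are summed into slow frames. The error is severe below roughly 100 neurons in one model, and hippocampus may have a different threshold.

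So amend the plan. A better label or another response option helps those other fields, but we need comparable samples. Refit random subsets at several sizes, and plot m against count for each mouse. Blind to strain, choose one count on the plateau, provisionally 125 or more, and average repeated draws. Report exclusions by strain, and repeat at other counts. If too few mice reach the plateau, improve the yield before running the full experiment.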